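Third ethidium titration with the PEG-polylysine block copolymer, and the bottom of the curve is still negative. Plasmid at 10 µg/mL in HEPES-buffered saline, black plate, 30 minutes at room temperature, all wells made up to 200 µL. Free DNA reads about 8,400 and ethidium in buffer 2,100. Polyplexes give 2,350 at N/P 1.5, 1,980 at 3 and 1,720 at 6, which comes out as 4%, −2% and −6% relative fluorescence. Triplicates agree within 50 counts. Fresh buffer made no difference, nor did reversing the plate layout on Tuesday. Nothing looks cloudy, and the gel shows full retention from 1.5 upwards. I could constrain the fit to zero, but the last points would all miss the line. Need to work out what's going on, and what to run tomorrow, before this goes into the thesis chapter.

Most likely I'm subtracting the wrong blank. Some polylysine copolymers quench ethidium even without DNA, so subtracting ethidium in buffer removes too much and overstates exclusion. The gel shows the DNA is all bound by N/P 1.5, so further additions are mostly free polymer, and that is where the signal sinks below the blank. The 380-count deficit is well beyond replicate scatter, and buffer and plate position are already excluded.

Quenching still needs confirming for my polymer. Excess polycation could also be displacing ethidium adsorbed to the wells, or an impurity in the stock could be quenching free dye. Matched blanks should correct any of these. Less likely, given the clear wells, is that the polyplexes attenuate the light.

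Tomorrow I'll run N/P 0, 0.25, 0.5, 0.75, 1, 1.5, 3 and 6 in triplicate, alongside identical polymer and ethidium wells without DNA. I'll add dye-free buffer wells and keep the gain and the amount of polymer solvent constant. If the DNA-free series falls to about 1,720 or below, that accounts for the negatives. Relative fluorescence then becomes sample minus its matched blank, divided by free DNA minus the ethidium blank. The correction is approximate, since bound and free polymer may quench differently.

Repeating those blanks in a non-binding plate will help locate the effect. If the drop disappears, I'll switch plates. If it persists, it points to the polymer or an impurity, and I can dialyse an aliquot. If the blanks stay at 2,100, the effect needs DNA, so I'll check polyplex absorbance at both assay wavelengths and fall back on SYBR Gold or PicoGreen, which have much lower backgrounds.

My window is also only fourfold, which magnifies small blank shifts. If dye-free buffer supplies much of the 2,100, I'll check that the optics are near 520 nm excitation and 600 nm emission.

For the chapter, I won't force the fit through zero. I'll use matched blanks, let the bottom plateau float and report the midpoint with its confidence interval. Complete binding by N/P 1.5 still stands on the gel, but bound DNA can still admit dye. The 4% there would become 10% if its blank read 1,720, so I'll quote only corrected values, as relative dye accessibility.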